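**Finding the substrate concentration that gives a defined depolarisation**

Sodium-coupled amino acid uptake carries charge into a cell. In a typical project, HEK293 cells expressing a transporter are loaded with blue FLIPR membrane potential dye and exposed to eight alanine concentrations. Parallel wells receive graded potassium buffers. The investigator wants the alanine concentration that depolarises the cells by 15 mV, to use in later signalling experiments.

Any error in the voltage scale shifts the chosen concentration. Assigning voltages with the Goldman-Hodgkin-Katz (GHK) equation and permeabilities from other cells is risky, because excessive Na⁺ and Cl⁻ terms make the dye seem too sensitive. Too much alanine would then be chosen. A Nernst calibration can agree with voltage clamp to about 10%, but only where K⁺ governs the potential, and HEK cells do not always meet that condition.

1. Measure baseline fluorescence, F0, at a reference K⁺ concentration, Kr, of 4–5 mM. Subtract background from all readings.
2. Raise K⁺ in several steps to about 120 mM, removing equal Na⁺ and keeping dye and quencher unchanged. Allow about 30 seconds for each plateau, F.
3. Fit ln(F/F0) against ln(K/Kr) for steps above 10 mM. Include an intercept, since cells depart from Nernst behaviour near resting K⁺, and inspect for curvature. The slope is −z, where z is the dye's apparent charge. Repeat for every preparation.
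4. Compare z with −0.7. This is the decisive step. Magnitudes of 0.6–0.7 are as expected. A magnitude well below 0.6 may mean the steps depolarised the cells less than predicted, exaggerating responses twofold or more, so the calibration must be verified electrically before use. A magnitude of 1 or more suggests understated responses.
5. If an earlier GHK calibration was compressed, refit its raw data and recheck z. Without raw data, multiply its voltage changes by its |z|/0.7.
6. Convert each alanine response with ΔV = (25.4 mV/|z|) × ln(F/F0). The constant holds at 22°C and is proportional to absolute temperature.
7. Plot ΔV against alanine concentration and interpolate at 15 mV.

The procedure yields changes, not absolute potentials. Its benchmark and accuracy rest on sparse single-cell evidence at room temperature, and plate-reader background may alter the slope. The best confirmation is perforated-patch voltage clamp with simultaneous fluorescence.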